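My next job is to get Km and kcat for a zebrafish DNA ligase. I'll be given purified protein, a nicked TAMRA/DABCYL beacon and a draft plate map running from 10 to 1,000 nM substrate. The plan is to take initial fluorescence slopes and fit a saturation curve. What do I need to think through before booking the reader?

Beacon traces can lag and give falling rates from about 300 nM even when a gel shows no inhibition. Fitting those points would understate both constants, so I'll look for this with the fish enzyme.

If nicked and sealed standards are linear and nothing lags or declines, every well stays. Otherwise, I'll measure early product amounts by urea gel on quencher-free DNA before considering inhibition. If gel rates hold, I'll first try fitting below the affected wells. Without that check, I'll report apparent constants from lag-free concentrations within 10–225 nM.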